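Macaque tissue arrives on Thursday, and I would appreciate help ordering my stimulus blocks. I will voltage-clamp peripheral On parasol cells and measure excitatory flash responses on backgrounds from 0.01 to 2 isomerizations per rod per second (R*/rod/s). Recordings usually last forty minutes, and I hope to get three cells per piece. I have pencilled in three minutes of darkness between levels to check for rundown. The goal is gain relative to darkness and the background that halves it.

Put all your dark flashes at the start, and monitor rundown at about 0.05 R*/rod/s instead. Small responses are suppressed in darkness, and prior light seems to ease that suppression even with almost no bleaching. A fading cell could therefore look unchanged. Three minutes is no guarantee of a reset, since recovery is not well characterized.

1. Obtain dark responses at several strengths from a fresh piece. Your second and third cells will already have experienced the first cell's backgrounds, so change pieces when you need dark gain.
2. Measure the 0.05 reference straight away, then after each level, always with the same flash. This level is a practical choice, so confirm that halving the flash halves the response.
3. Calculate gain as baseline-subtracted response over flash strength. Once reference gain has settled, reject stretches with lasting departures beyond trial-to-trial uncertainty.
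4. Report gain relative to both the reference and the initial dark value, stating that flash strength. Your dimmest background may slightly exceed dark gain.
5. Fit G = Gmax/(1 + I/I0) against background I, letting Gmax vary. Expect the halving background, I0, to be roughly 0.1 R*/rod/s.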